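The pores of a nanopore sequencer can fail rapidly when fed DNA from blood cultures stripped of human cells. Contaminants carried through the preparation are probably responsible, so it is safer to extract untreated broth with an inhibitor-removal kit.

Chemists measuring alcohol markers in newborn stool face something similar. Ammonia in methanol recovers pure standards nicely from a cleanup cartridge, but with real stool it also releases material that disturbs the measurement. In both fields, the target reaches the detector in bad company.

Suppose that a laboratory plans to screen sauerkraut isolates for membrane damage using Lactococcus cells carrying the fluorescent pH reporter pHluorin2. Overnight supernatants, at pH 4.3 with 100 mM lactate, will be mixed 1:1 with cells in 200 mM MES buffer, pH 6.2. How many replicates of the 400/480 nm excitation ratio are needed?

Again a crude liquid meets a delicate detector, and any interference will recur in every replicate. Here the company is acid and lactate. In Listeria, such supernatant can dim the reporter and erase both excitation peaks despite the buffer, allowing false negatives and false positives. Nobody knows why, and in Lactococcus it remains a suspicion.

Before choosing a number, compare full spectra with raw and neutralized supernatant. Adjust screening samples to pH 6.2 with sodium hydroxide, and accept only wells where a third reading, at 440 nm, falls below the average of the other two. Let the scatter among those wells set the replicate count.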